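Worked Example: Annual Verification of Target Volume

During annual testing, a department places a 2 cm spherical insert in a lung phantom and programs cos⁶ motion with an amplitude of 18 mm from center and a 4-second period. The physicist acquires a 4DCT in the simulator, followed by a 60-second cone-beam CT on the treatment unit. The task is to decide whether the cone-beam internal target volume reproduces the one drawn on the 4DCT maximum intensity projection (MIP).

Begin with the geometry. A sphere of diameter d moving with amplitude A sweeps out πd³/6 + πd²A/2. For d = 2 cm and A = 1.8 cm, this is 4.2 + 11.3, or 15.5 cc, and the MIP should approach that value.

Next, consider the acquisition time. Large, exhale-weighted motion causes trouble when a scan lasts only about 6 seconds. Inhale is then seen from so few angles that it reconstructs as a faint smear, and at amplitudes of 15 mm or more the contour of a 2 cm target drops to roughly 5 cc. This acquisition, however, lasted 60 seconds. It contains fifteen breaths, which spread the views of inhale around the rotation. Such a scan can be expected to recover the envelope at amplitudes up to 20 mm, so a direct comparison is appropriate.

Segment each image at −600 HU and clear artifacts by hand under the same lung window. Align the images on the phantom's stationary body, then compare the contours. Volumes within about 1 cc, with a Dice coefficient near 0.8, support recording agreement. No correction or additional scan is needed.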